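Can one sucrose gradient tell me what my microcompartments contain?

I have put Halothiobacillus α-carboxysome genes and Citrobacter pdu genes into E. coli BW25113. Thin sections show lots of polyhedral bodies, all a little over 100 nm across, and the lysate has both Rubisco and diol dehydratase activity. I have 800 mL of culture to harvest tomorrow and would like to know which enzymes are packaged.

Most people would start with that single gradient, reasoning that particles of equal size travel together. However, the purification itself can select the population. A carboxysome procedure can deliver Rubisco with no detectable dehydratase, while a Pdu procedure on the same cells delivers the opposite. You could wrongly conclude that one enzyme was never packaged.

Harvest two 400 mL portions instead. Take one through the standard carboxysome procedure, with sonication, pelleting at 47,000 × g and a 10–50% sucrose gradient. Take the other through the standard Pdu procedure, with gentle B-PER II and lysozyme lysis in high salt and pelleting at 20,000 × g. Resist merging the recipes. Nobody knows what causes the selectivity, so a compromise may not recover both.

Then measure both activities in each preparation, blot for both shell families and check integrity by electron microscopy. Mixed shells are expected and do not prove that you caught both populations. Trace any missing enzyme through the lysate and discards. Since the evidence comes from Salmonella alone, run single-operon BW25113 controls through both routes too.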